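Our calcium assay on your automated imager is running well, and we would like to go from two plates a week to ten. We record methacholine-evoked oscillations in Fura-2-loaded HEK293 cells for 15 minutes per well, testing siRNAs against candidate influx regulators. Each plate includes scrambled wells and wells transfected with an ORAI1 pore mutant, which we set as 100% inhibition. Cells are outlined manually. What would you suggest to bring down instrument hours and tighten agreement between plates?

The biggest saving should come from imaging several wells in rotation during the same 15 minutes. If a move and a 340/380 pair take about a second, four adjacent wells can each be sampled every four seconds, so ten plates would take little longer than two do now. First downsample existing traces to check that spike counts survive. Use 2 × 2 binning and stored focus positions, and stagger methacholine additions to match.

If your configuration cannot dispense and cycle that quickly, screen with a two to three minute calcium add-back after depleting stores with thapsigargin off the instrument, then record oscillations only for hits. This can miss regulators specific to agonist-driven entry. Shorten the oscillation recording only if truncated data give the same hits, since influx effects often appear late.

For agreement between plates, I would reconsider the pore mutant as 100% inhibition. Its effect varies with transfection, and HEK293 cells may keep spiking even when the add-back is flat, probably on entry too small for Fura-2 to detect. Define full inhibition with calcium-free wells, or use 10 µM GSK-7975A if you want the ORAI-dependent component. Keep the mutant as a biological check, comparing its spiking with those wells to see how complete its block is, and add STIM1 siRNA to track knockdown. Spread at least four wells each of scrambled and full-inhibition controls across every plate, normalise within plates, and repeat candidates on different days.

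Replace manual outlining with Cellpose or CellProfiler on a time-averaged Fura-2 image, validated against a few hand-drawn plates. Fix the spike detection settings, and report both late-window frequency and the fraction still oscillating per well.

Finally, standardise seeding density, passage range, temperature and time since transfection, and use single-use methacholine aliquots from one batch. Load Fura-2 in staggered blocks, because wells that wait hours lose and compartmentalise dye. Run two plates both ways before switching over.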